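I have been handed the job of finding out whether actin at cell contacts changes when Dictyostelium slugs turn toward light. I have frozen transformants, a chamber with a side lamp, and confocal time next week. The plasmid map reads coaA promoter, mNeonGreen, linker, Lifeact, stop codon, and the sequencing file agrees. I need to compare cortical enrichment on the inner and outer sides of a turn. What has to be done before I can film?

Seeing mNeonGreen in a slug experiment makes me check which end is exposed. When its C-terminus is free, it can be bright during growth and mostly dark after development. Here the linker and Lifeact follow it, so this is already the arrangement I would choose. I would turn to Achilles if the fluorophore had to be last or alone, but neither applies. I will use the cells as they are.

I will thaw them, develop a fully labeled plate, and take my usual look for even expression, aggregates and agreement with phalloidin staining. Reports on the orientation effect are mixed, and that plate will also let me confirm the signal in our strain.

Then I can dilute with unlabeled cells and film turns at fixed settings. For each cell, I will subtract background and divide cortical intensity at contacts by cytoplasmic intensity. I will compare the inner and outer sides within each slug, treating slugs as the replicates. No cloning needs to go on the calendar.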